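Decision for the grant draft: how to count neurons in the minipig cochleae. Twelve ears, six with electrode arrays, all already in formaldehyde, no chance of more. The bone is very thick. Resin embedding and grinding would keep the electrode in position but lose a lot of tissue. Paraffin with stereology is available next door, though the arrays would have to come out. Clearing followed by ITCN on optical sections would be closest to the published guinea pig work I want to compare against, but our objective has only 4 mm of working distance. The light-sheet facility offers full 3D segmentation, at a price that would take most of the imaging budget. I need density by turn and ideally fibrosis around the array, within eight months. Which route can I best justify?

Clearing with confocal counts is the route I'd justify, provided a pilot works, with paraffin stereology as the stated fallback. It matches your guinea pig comparison and leaves irreplaceable tissue available for sectioning. Trimming or bisecting should overcome the 4 mm limit.

1. In the first month, micro-CT the implanted ears to record array position by turn. Move adequately fixed ears into buffer with azide, since prolonged fixation worsens staining and autofluorescence. Obtain abattoir pig cochleae for practice and fix them similarly.
2. Drill the capsule thin and decalcify in 10% EDTA, budgeting six to ten weeks. Start the study ears alongside the pilot, since paraffin needs this too.
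3. Specify the UC Santa Barbara version of ITCN, starting at a threshold of 0.1 and calibrating against hand counts in each pig turn. The ImageJ website version may lack the threshold field, in which case it runs at 0.0 and tends to overcount. Establish which version and threshold produced the guinea pig densities, since a mismatch could pass for a species difference.
4. By month three, decide using written criteria: neurons resolved in every turn, and ITCN within about 10% of blinded manual counts. Follow the published clearing protocol, test a spare array in its solvents and confirm on one unimplanted study ear.
5. In months four to six, image with the arrays in place where possible. Measure density by turn as in your guinea pig reference, and fibrosis as the fraction of scala tympani occupied. Metal contacts cast shadows, so image from more than one side. If you must withdraw arrays to bisect, image the accessible fibrosis first and examine the arrays for adherent tissue.
6. Keep the last two months for analysis and any confirmatory histology.

If the pilot fails, paraffin next door still gives sound counts within your deadline, although withdrawal can disturb the fibrous sheath and different shrinkage weakens the comparison of absolute densities. Resin would win only if the electrode interface were your primary outcome. Full light-sheet segmentation is more than density by turn requires, but ask for an acquisition-only quote for two or three implanted ears as a contingency.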